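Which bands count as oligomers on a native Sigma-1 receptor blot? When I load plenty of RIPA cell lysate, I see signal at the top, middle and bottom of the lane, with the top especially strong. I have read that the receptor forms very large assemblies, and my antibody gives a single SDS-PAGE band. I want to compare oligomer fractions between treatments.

Probably only the middle one counts. With heavy loading, the top can be background that is just as strong in knockout cells, and adding it masks treatment effects. A single SDS-PAGE band does not establish native specificity.

Blot wild-type and knockout lysates together, keeping only regions lost in the knockout. Reducing the load to about 25 µg should diminish the top, but cannot settle its identity. An antagonist applied to intact cells should turn bottom signal (protomers, P) into middle signal (oligomers, O). Then use O/(O+P). This rests on one experimental system, so verify it in yours.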